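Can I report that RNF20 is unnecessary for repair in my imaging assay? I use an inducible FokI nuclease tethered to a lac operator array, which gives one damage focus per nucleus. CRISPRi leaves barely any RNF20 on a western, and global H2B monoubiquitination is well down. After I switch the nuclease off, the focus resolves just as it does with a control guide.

Not yet, because a barely visible pool may still supply one array. Measure RNF20 and ubiquitinated H2B there, using ChIP if staining is inadequate. Sample before cutting, at shutoff and throughout recovery, since an early snapshot misses delayed arrival.

Subtract background, normalize the mark to total H2B, and divide knockdown occupancy by control occupancy whenever the control is clearly detectable. Your claim needs both protein and mark suppressed locally throughout. If either persists or returns, report unchanged resolution at the depletion achieved, leave the requirement open, and repeat those checks with a degron.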